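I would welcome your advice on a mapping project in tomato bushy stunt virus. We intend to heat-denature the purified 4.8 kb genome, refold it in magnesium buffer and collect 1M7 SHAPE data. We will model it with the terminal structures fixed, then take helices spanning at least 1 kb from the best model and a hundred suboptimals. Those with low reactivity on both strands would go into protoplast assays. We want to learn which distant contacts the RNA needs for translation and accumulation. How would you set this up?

What stands out is that your RNA will be refolded without proteins, while your question is about function in cells. Some functional long-range pairings in this genome are largely unformed in such a sample. Partly for that reason, the SHAPE-directed fold finds some and misses others, and neither suboptimals nor small parameter adjustments recover the rest. Your low-reactivity filter is also unsafe, because a working pairing can have a highly reactive strand. I would proceed as follows.

1. Run the restrained fold with a slope of 2.6 and an intercept of −0.8 kcal/mol, with no cap on pairing distance.

2. Run it again without SHAPE data, holding everything else constant.

3. Combine all helices spanning at least 1 kb from the two optimal models. This is the main change to your plan. The restrained model contributes functional helices that energy rules alone miss. The unrestrained one offers cheap, partial recovery, although that benefit rests on a single known pairing and the proportion of false leads is unknown.

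4. Drop the filter. Keep a candidate even if a strand is reactive or the other model pairs it elsewhere. You can still test the quiet ones first.

5. Look for established or covarying contacts that neither model contains. If there are any, try releasing your fixed ends and searching by direct complementarity or with a pseudoknot-aware program, since forced ends and pseudoknot exclusion may block a pairing in both runs.

6. For each candidate, make a mutant in each strand and a double mutant that restores pairing, preserving the encoded proteins where possible. Measure translation and RNA accumulation in your protoplasts.

7. Reassay mildly affected mutants in competition with wild type, where a defect that barely shows alone can become clear. Put a contact on your functional map when the single mutants are impaired and the double mutant recovers.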